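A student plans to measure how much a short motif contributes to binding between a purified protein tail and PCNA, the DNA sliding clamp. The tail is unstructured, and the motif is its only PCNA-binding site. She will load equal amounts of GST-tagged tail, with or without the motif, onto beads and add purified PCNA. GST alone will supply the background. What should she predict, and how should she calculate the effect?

A hasty calculation from raw bands would count bead background as binding. Write the recovered signal as S = b + nθ, where b is background, n is proportional to the amount of bait, and θ is the average number of partners held per bait molecule. Then θ is proportional to (S − b)/n.

For a bait with several sites, θ sums their occupancies. A deletion removes one term but can also change the others, so the sum need not fall. Deletion tests do mislead in COS-7 pulldowns of overexpressed talin1, where removing R8, a direct Caskin2 site, increases Caskin2 recovery.

This tail supplies only one term. It has no other site to take over and no fold to open or damage. Removing the motif therefore takes θ to about zero, and S should approach b.

With equal bait, n cancels, leaving the fraction of binding retained as (S for the deletion − b)/(S for the intact tail − b). She should run the comparison as planned and read a loss as evidence that binding requires the motif.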